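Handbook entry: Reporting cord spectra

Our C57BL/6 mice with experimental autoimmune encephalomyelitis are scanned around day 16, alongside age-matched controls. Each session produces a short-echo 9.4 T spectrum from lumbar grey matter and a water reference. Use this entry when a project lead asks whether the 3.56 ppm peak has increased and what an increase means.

1. Put glycine beside myo-inositol in the basis before fitting anything. Glycine appears to dominate this peak here, and omitting it can inflate myo-inositol.
2. Fit through 4.2 ppm, because a real myo-inositol increase should also show at 4.06 ppm.
3. Keep Cramér-Rao bounds up to about 15%. If myo-inositol mostly fails, record its change as undetermined, since it could still have risen.
4. Describe an unresolved increase as probably glycine, possibly including myo-inositol, because area cannot distinguish them.
5. Obtain glial staining before claiming gliosis, which this peak cannot establish.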